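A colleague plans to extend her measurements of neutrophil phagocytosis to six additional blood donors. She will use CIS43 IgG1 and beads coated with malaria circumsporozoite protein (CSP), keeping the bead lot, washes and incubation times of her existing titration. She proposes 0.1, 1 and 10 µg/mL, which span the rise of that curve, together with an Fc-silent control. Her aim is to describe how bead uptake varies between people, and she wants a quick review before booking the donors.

Data like these arise when antibody binds CSP on a fluorescent bead, a neutrophil engages the antibody through its Fc receptors, and the cell becomes fluorescent as it engulfs the bead. The resulting dose curve describes that particular target under that particular handling.

Trouble comes when such a curve is used to choose concentrations for live sporozoites. With CIS43, neutrophils spun together with Plasmodium berghei expressing P. falciparum CSP take up the parasites strongly at 5 ng/mL, well below the point where bead uptake fades. A move to parasites would call for a much lower starting dose and a fresh titration.

Her follow-up makes no such move. The beads, antibody and procedure all match her titration, and her conclusion will concern bead uptake. Only the donors change, and their variation is what she wants to measure. Her existing curve is therefore the right guide, and the Fc-silent control will give each donor's background. She should book the donors and run the three concentrations as proposed.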